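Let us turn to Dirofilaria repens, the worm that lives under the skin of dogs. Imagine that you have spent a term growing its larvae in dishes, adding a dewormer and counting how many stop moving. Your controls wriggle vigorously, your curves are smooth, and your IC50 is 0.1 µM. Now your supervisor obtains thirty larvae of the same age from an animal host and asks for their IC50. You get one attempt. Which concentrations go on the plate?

Most people would bracket 0.1 µM, and they might see nothing. Wriggling does not prove normal development. In the related heartworm, dish-grown larvae are stunted, and paralysing animal-grown ones can take around two logs more moxidectin. Frailty is the likely reason, though unproven. So climb as much as three logs, provided the drug dissolves: use a solvent control, then 0.1, 3, 10, 30 and 100 µM. That heartworm figure rests on little evidence and may not transfer, so put dish-grown larvae beside the others and measure the gap yourself.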